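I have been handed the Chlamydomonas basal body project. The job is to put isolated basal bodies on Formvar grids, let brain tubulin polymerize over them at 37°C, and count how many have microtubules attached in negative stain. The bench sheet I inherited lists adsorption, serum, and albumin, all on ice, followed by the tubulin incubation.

My blocking would all happen cold, yet the binding happens warm. That film could still grab microtubules at 37°C, and I would mistake chance overlaps for attachment. Warming in buffer first would cover nothing. So before tubulin I will block again with 10% goat serum plus 1:100 protease inhibitors for 15 minutes at 37°C, then rinse. The support is mostly qualitative and comes from another sample type, so I will compare empty grids blocked neither way, cold only, and both ways, extending the warm step until that last set is nearly bare.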